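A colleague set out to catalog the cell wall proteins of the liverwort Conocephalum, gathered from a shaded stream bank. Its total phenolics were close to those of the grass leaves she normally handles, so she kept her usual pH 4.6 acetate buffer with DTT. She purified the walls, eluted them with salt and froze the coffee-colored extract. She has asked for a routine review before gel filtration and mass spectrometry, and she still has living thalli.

The color is a reason to start again from the living thalli. It suggests oxidized phenolics, which can attach to proteins and make them harder to extract and identify. Gel filtration should not be expected to rescue the frozen sample.

Her phenolic assay offered no assurance. The related Marchantia darkens badly at totals similar to those of clean-extracting grass, probably because it has wall-retained phenolics and plentiful oxidizing enzymes. DTT is also likely to be weak at this pH, where very little is in its reactive form. The decisive change is to have tris(2-carboxyethyl)phosphine (TCEP), which still reduces in acid, present when the first cell breaks.

She should make 5 mM sodium acetate with 0.4 M sucrose and, as a starting point, 1% polyvinylpolypyrrolidone. Immediately before use, she should add 10 mM TCEP, 20 mM DTT and protease inhibitors, then correct the pH to 4.6, since TCEP hydrochloride overwhelms so dilute a buffer.

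Washed tips are blended in plenty of this mixture for 30 seconds at 4°C and spun for 15 minutes at 30,000 g. The cycle is repeated with 0.6 M and then 1 M sucrose in acetate. The walls are washed well with acetate over 25 µm mesh, powdered in liquid nitrogen and freeze-dried. Two extractions with 0.2 M calcium chloride and two with 2 M lithium chloride, all in acetate, are then combined and desalted.

Support for this remedy comes only from reduced color and successful proteomics in Marchantia, with no measured gain in yield. She should therefore first process a little of her oldest material with and without TCEP. A much lighter extract with distinct, repeatable SDS-PAGE bands would justify continuing, and its protein content will tell her how much to harvest.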